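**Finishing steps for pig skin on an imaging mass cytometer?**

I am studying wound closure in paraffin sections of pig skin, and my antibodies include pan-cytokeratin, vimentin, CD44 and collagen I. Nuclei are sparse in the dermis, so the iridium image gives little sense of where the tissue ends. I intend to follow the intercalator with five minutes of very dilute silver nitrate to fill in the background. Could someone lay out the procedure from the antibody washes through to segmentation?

Here is the procedure, with one important change: skip the silver. On iridium-stained material, five minutes at just 10 µM can be enough to leave flakes that carry both elements. In sparsely populated dermis, a few iridium-rich flakes mistaken for nuclei could noticeably distort your cell counts. They are physical deposits, so switching off the silver channel does nothing to remove them.

1. Rinse off the antibodies with two washes of Tris-buffered saline.
2. Cover the skin with iridium intercalator for ten minutes.
3. Return it to fresh buffer for one five-minute wash.
4. Remove salts with a brief dip in doubly distilled water.
5. Leave the slide at room temperature overnight to dry, then acquire.
6. Inspect your structural channels and keep those that stain well. Pan-cytokeratin should cover epidermis, vimentin and CD44 should add dermal cells and membranes, and collagen I should fill the space you are worried about.
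7. Find each channel's 0.5th percentile, L, and 99.5th percentile, H. Replace every pixel value x with (x − L)/(H − L).
8. Set negative values to zero and values above one to one, then take the mean across channels.
9. Give the segmentation software that mean image together with iridium.

If you have a free tag, include histone H3 in the antibody mix. Its image should coincide with iridium, and their per-cell means should show a positive Pearson correlation. Look at the pixels behind any surprising relationship before giving it a biological meaning.

For a conventional view of the wound, reserve an adjacent section for hematoxylin and eosin, because the laser consumes the area it measures.

You may wonder about diluting the silver further. That has not been shown to work, and little is known about how flaking depends on concentration. A convincing outline would be no reassurance either, since silver can stain cells properly while also forming flakes.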